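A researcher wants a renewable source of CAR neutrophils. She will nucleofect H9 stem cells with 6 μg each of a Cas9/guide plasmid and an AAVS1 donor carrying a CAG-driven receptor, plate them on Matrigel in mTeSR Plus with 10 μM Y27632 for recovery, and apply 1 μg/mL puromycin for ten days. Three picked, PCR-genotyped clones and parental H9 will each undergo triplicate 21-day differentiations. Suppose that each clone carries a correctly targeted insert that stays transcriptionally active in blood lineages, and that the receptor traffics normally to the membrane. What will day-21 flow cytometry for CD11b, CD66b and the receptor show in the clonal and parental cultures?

AAVS1 tolerates an insert without disturbing blood development, and CAG drives constitutive expression, so a targeted clone passes the receptor to its differentiated progeny. Neutrophil identity comes from the differentiation protocol, which edited and parental cells share.

Could editing, selection or cloning cost the cells their pluripotency first? To change the result, that loss would have to affect most of a clone. H9 cells routinely tolerate these steps: Matrigel and mTeSR Plus maintain pluripotency, Y27632 supports survival, and puromycin removes nonresistant cells. The receptor has no expected differentiation signal to deliver in stem cells, and the occasional differentiated colony is passed over during picking.

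At day 21, all three clones and parental H9 should therefore contain a substantial CD11b-positive, CD66b-positive neutrophil population, in broadly similar proportions, with ordinary variation between clones and replicates. Most or nearly all neutrophils from the edited clones should show surface receptor, as should the other blood cells in those cultures. Parental neutrophils will show only background receptor staining.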